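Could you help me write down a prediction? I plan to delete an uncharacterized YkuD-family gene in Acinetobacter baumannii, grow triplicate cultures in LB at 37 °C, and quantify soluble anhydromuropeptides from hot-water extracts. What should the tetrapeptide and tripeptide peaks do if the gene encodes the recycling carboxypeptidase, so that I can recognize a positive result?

Your readout lies at the end of a supply line. Whenever a pool is fed from elsewhere, altering the supply can imitate altering the enzyme that works on the pool.

Here the supplier is the cell wall, whose tripeptide stems are made by a periplasmic L,D-transpeptidase. Expect more anhydro-tetrapeptide and less anhydro-tripeptide if you remove the cytoplasmic carboxypeptidase, but expect that too if you remove the transpeptidase. Calling this a positive could put your protein in the wrong compartment, doing the wrong reaction.

Write down three predictions that separate them. A carboxypeptidase mutant should accumulate UDP-MurNAc-tetrapeptide, because Mpl attaches the untrimmed peptide to UDP-MurNAc. Its muramidase-digested sacculi should keep their 3-3 cross-links, which a transpeptidase mutant loses. And once you block import by deleting ampG in both strains, its anhydro-tetrapeptide should match the control's, in cells and supernatant alike.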